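Does finding a label mean that you have found what you labelled? Consider cells loaded with a radioactive metal, injected into a mouse and followed by PET. As some die, their metal escapes and accumulates in bone. The scan then credits the skeleton with more cells than it holds.

Or consider a root in which a fluorescent reporter should stay inside the endoplasmic reticulum of the cells making it. Some remains free, possibly through incomplete targeting, and slips into adjoining cells. The resulting halo makes the promoter seem active over too wide an area.

Both measurements add together two populations, one properly attached or confined and one wandering, and the detector cannot tell which is which.

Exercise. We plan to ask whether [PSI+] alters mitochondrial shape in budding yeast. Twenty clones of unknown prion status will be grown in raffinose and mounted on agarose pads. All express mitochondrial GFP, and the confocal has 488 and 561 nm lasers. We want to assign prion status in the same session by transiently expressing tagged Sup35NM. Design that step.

Solution. This assay also equates a label with its carrier, and a wandering population would distort it. Intact fusion is the counterpart of metal inside cells, or of confined root reporter. Fluorescent cleavage products are the escaped fraction. Being unable to aggregate, they would put prion-bearing clones into the prion-free group and blur any mitochondrial difference.

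The tag must be red, but the analogy cannot tell you which red protein to use. That has to be known. Sup35NM-mCherry usually looks diffuse even in [PSI+] strains, probably because of these products, so its diffuse signal does not establish [psi-]. Sup35NM-TagRFP-T reveals foci as Sup35NM-GFP does. It too is degraded, but its fragments are apparently dark.

Choose Sup35NM-TagRFP-T, and introduce it into known [PSI+] and [psi-][pin-] strains as well. Treat all with 50 µM copper sulfate, using the briefest induction that clearly marks the positive control's existing aggregates. Assign clones to the [psi-] group only in sessions where that control shows foci.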